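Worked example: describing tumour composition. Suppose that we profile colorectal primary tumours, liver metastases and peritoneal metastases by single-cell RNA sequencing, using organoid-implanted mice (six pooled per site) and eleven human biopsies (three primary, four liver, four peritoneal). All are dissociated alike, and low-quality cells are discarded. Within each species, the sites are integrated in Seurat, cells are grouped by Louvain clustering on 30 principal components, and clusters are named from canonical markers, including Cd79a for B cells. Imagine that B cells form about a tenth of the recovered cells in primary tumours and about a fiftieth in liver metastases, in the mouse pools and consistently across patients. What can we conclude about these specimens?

The obvious reading is that B cells make up a smaller share of liver metastases than of primary tumours. A fall from about 10% to about 2% is roughly fivefold, and it appears in both species.

Could clustering the mouse and human data separately have manufactured that difference? Separate analyses can draw cluster boundaries in different places, which matters when matching fine subtypes between species. To produce this result, however, the analysis would have to mislabel about four in five B cells specifically in liver samples, and do so in both datasets.

The comparison here is between sites within a species, and those sites were integrated and clustered together, so their cells were assigned by the same boundaries. B cells are also a distinct lineage, with Cd79a and its accompanying markers readily separating them from epithelial, myeloid, stromal and T cells. Changing the clustering might divide them into more or fewer subgroups, but would barely alter their total. Finding the same pattern in two separate analyses actually strengthens it.

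The obvious reading therefore holds. In these specimens, B cells are about fivefold less represented among cells recovered from liver metastases than among those from primary tumours. The patients provide the biological replication, and the mouse pools show the same difference in composition.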